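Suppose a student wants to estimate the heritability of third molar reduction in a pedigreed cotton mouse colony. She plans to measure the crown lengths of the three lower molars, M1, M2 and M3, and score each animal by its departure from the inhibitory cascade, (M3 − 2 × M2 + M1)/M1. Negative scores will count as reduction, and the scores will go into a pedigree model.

**Does her score capture reduction in general?**

No. Cotton mouse third molars average above prediction in length but below it in length-times-width area, so the same teeth can look enlarged or reduced.

**Should she switch to area?**

That would hide the disagreement too. Neither measure is known to be superior, and a heritability describes only the trait actually scored.

**What should enter the model?**

She should add widths, calculate length and area scores for identical animals, and report each score's mean direction and heritability as those of a separate, named trait.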